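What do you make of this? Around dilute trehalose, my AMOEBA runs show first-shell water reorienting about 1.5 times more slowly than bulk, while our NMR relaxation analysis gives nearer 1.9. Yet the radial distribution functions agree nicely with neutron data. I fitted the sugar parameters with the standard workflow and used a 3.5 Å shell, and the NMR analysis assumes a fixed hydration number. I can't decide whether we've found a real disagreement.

I wouldn't call it a real disagreement yet. NMR relaxation gives the product of the hydration number and the excess slowdown, N(s − 1), so your 1.9 depends on the N assumed. For illustration, 25 waters slowed by 1.9 give the same signal as 45 slowed by 1.5.

Three checks should settle it:

1. Compare the products first, using the average water count in your 3.5 Å shell. Better still, calculate the mean correlation time of all water at the experimental concentration, divide by that of pure AMOEBA water, and compare with the measured relaxation rate ratio. This needs no shell definition.

2. Match the observable. NMR needs the integrated second-rank correlation time, along the O-H bond for deuterium or approximately normal to the molecular plane for oxygen-17. A single exponential fit can miss the slow tail and understate the slowdown.

3. Match the conditions. Cooling generally increases the slowdown, and exchanging sugar hydroxyls can inflate deuterium rates.

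If the gap exceeds the uncertainty from three to five independent runs and the NMR fit, I would suspect that sugar-water hydrogen bonds exchange too easily in the model. Your neutron agreement doesn't exclude that, because average structure only weakly constrains exchange barriers. In that case, check whether your workflow scaled the hydroxyl oxygen quadrupoles to 0.6 or 0.7. In glucose, this small-alcohol correction shortens hydrogen bond lifetimes while barely changing shell structure. Whether full values suit trehalose is uncertain, so run both versions against your NMR rates. If neither fits, compare sugar-water interaction energies with quantum calculations before refitting the hydroxyl multipoles to several solution conformers.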